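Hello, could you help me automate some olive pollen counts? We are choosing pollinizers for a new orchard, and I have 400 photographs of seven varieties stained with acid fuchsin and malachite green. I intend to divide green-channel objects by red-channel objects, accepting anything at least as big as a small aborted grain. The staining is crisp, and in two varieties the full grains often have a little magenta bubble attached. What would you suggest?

The attached bubbles matter most here. They are probably extruded cytoplasm, which registers in green only, so your permissive filter could consistently flatter those two varieties.

Use two size minimums. After measuring real grains from all seven varieties, set red low enough to retain every aborted grain, and set green just short of the smallest viable grain. Then take 100 × green / red.

I am extrapolating from grapevine, so confirm that the excluded objects are bubbles and check each variety against a manual count. Where bubbles reach grain size, score by eye.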